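A flatworm biologist would naturally assume that a cell expressing nanos is a germ cell. Around a hatchling's future testes, that works. Near its future ovaries, many such cells lack a second germ cell marker and are probably somatic. A marker's good name, you see, extends only as far as someone has checked. Now let's try flies.

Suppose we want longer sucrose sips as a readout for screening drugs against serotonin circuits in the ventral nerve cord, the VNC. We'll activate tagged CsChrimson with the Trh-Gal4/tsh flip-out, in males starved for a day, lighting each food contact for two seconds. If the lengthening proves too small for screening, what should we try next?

You may want to turn up the light. But on which cells? We have trusted tsh to mean cord, just as our colleague trusted nanos to mean germ cell. And this intersection can also label a few brain neurons, in the lateral subesophageal and posterior lateral protocerebral clusters, SEL and PLP. Going by position, the SEL cells are sugar-responsive ones. We could end up optimising a screen for a brain circuit.

So go to the microscope next. Co-stain for serotonin and count effector-bearing cells in both clusters across several flies. Our colleague can simply leave doubtful cells off the tally, whereas we need new crosses. Drive SEL selectively, or remove the brain expression, confirm that it's gone, and retest. Only an effect that survives that removal earns the name VNC. Until then, longer sips belong to VNC, SEL and PLP together.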